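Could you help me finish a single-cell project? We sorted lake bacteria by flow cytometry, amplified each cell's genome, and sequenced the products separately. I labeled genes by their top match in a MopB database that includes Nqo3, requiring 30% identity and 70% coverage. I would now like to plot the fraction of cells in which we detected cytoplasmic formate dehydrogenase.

Before plotting, check the metal ligand in every hit, including the strongest. Complex I NuoG shares the enzyme's fold and can receive its label despite your Nqo3 references, since one missing ligand scarcely changes the score.

Translate the full genes, preserving selenocysteine, and align them with both families. Locate the ligand column from a solved enzyme structure. Keep sequences with cysteine or selenocysteine there, reject well-aligned ones with neither, and leave fragments or doubtful alignments unresolved. Then plot cells with a retained gene divided by cells surveyed, both with and without unresolved candidates.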